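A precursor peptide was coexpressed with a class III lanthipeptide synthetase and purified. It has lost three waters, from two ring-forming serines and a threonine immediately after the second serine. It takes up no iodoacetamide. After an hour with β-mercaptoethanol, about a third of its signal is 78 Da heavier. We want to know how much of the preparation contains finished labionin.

Start with what generates the signal. With thiol in large excess, a reactive alkene is consumed according to dU/dt = −kU. Assuming similar ionization, the labeled fraction is therefore

f = adduct/(adduct + unreacted) = A(1 − exp(−kt)),

where A is the share of molecules able to react.

Equating f with unfinished peptide requires both complete reaction and an inert finished product. But finished product retains the threonine-derived dehydrobutyrine (Dhb). Although Dhb is sluggish in a linear chain, adjacent labionin can strongly activate it despite the quaternary carbon, probably through ring distortion. Thus A can equal 1 with perfect cyclization, giving

k = −ln(1 − f)/t.

One third at one hour implies about 0.4 per hour and predicts roughly 85% at five hours. Test both times using 10 µM peptide and 10 mM thiol in 20 mM Tris, pH 8.0, at 37 °C. Evidence for activation is narrow, so include a dehydrated linear analog.

Constant k fits a single reactive population. To measure labionin against lanthionine plus dehydroalanine, use hydrolysis, derivatization and LC-MS.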